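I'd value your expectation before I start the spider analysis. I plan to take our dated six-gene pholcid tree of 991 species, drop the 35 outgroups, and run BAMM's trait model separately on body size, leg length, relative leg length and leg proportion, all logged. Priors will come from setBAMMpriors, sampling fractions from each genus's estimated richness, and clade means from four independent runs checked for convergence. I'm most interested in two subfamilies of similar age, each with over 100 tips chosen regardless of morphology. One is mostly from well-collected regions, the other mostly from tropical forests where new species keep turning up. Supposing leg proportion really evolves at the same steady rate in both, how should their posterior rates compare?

The sampling fractions catch my eye, since your tropical richness estimates are probably too low. That would matter for speciation and extinction rates, where the fractions enter the likelihood. But BAMM's trait model doesn't use them. It fits Brownian change along the branches you supply, so getting a genus's richness wrong won't move these rates.

Could the missing species matter in themselves? Under steady Brownian evolution, the variance of the difference between two species is the rate times the branch length separating them. Pruning their relatives changes neither quantity. Because your tips were chosen regardless of morphology, sparser sampling costs some precision without pushing the rate up or down. With over 100 tips each and similar ages, both subfamilies should be reasonably well estimated.

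So I'd expect similar posterior mean rates for leg proportion, with broadly overlapping credible intervals and no well-supported shift separating the two. The means won't match exactly, and a gap of roughly 20% could easily be chance, but the rate ratio's interval should usually include one. Go ahead as planned.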